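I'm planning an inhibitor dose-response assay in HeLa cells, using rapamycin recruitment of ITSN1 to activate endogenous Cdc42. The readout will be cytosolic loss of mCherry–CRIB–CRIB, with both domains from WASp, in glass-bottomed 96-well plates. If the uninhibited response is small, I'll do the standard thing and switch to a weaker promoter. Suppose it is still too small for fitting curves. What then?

Best answer: Turn to the two identical binders sitting side by side. Such pairs can stay attached to things that either member alone would quickly release, so a reporter may occupy its destination without waiting for the signal.

In your assay, sensor that is on the membrane before rapamycin probably narrows the range available for measuring inhibition. A rim that survives the highest dose might also be misread as drug-resistant Cdc42 activity.

This WASp tandem arrangement is known to prelocalize in HeLa cells, and weakening the promoter doesn't cure it. The evidence is qualitative, from one construct. Enhanced binding to phosphoinositides is the probable, though untested, reason.

Keep the weak promoter, since excess free sensor masks relocation, but replace the insert with dimericTomato fused to a single CRIB. CRIB–mCherry–CRIB is your fallback. Both layouts reduce the resting rim without necessarily abolishing it. Check untreated wells against free fluorescent protein, then measure five minutes of activation without inhibitor. Expect about 30% cytosolic depletion from the dimer and 20% from the sandwich, against 15% from a lone domain, and confirm that window before starting the dilution series.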